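Opposed feeds of acid and base are used to switch a surfactant on and off and so move floating droplets. The vortices that appear seem to be its work, but they also form without it, possibly through buoyancy. Only droplet clustering needs the surfactant. An intervention's total effect can greatly exceed its intended ingredient's share.

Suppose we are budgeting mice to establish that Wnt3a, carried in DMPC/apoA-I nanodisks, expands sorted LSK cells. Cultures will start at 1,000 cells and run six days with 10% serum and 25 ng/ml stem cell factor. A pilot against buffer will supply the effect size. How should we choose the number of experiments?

That effect size bundles ingredient with delivery, and replication never separates them. Like the feeds, the disks act on their own, so the pilot would exaggerate Wnt3a's share and suggest too few experiments to detect it.

Specifically, empty disks raise total and absolute LSK counts, contrary to what HDL's suppression of progenitors in vivo suggests. The mechanism is unknown, and involves no detectable β-catenin stabilization.

Put buffer, empty disks and loaded disks in both pilot and main experiments, matching lipid, apoA-I, detergent and feeding. For each independent sort, divide the absolute LSK number with loaded disks by that with empty disks. Base the sample size on that paired ratio and its variation.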